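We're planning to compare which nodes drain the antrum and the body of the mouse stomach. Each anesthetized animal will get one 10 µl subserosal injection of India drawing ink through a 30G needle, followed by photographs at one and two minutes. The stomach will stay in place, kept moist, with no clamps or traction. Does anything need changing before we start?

People often worry about pinching lymphatics shut, but you avoid that by neither clamping nor pulling.

I'd ask instead whether your marker was picked for its appearance when the experiment depends on its movement. Products of the same colour can be formulated very differently, and one that lodges at the entry point makes an open route seem closed. If your ink does that, both stomach regions will appear to have no draining node.

This happens nearby, under the serosa of the mouse intestine. India ink and graphite stay there without visible drainage, whereas Chinese calligraphy ink stays local and reaches the node within seconds. The binder or particle size may be responsible. Blue dyes are a poor escape, since 2% Evans or Chicago blue spreads too much to resolve segments.

The evidence covers only one brand of each ink, so for the stomach this is a suspicion. Get AMI calligraphy ink and verify that 10 µl, undiluted, gives a compact ileal deposit and a dark vessel and node within a minute. Then pilot both inks in the stomach, in separate mice, and use only one that passes the same test there.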